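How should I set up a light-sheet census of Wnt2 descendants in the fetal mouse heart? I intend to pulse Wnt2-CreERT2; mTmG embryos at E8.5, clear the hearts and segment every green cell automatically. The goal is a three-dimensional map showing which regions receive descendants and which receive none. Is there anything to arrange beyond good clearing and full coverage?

Arrange a reporter comparison, because scanning the entire organ cannot recover descendants that never became fluorescent. With your driver and pulse, R26R-EYFP labels many more cells than mTmG. The difference is typically above tenfold in lung, and a gap appears in the heart too. A map made from mTmG alone would understate the lineage and could leave real destinations blank.

Inspect any blank region in your current hearts at higher resolution, with a cell-type stain. Before declaring it outside the lineage, breed the driver to EYFP/mTmG mice to obtain siblings with either reporter. Treat two or three litters and reserve an untreated one for leak. Dissociate some hearts for total counts by flow, using distinct GFP and YFP filters, and put the rest through matched clearing and imaging.

If both reporters mark the same regions at different densities, the weaker is underlabeling. If only one marks a region and untreated hearts are blank, the other is missing it. A region empty with both is a stronger candidate for exclusion, though short of proof. Build the map on EYFP, and annotate unresolved regions as "not detected."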